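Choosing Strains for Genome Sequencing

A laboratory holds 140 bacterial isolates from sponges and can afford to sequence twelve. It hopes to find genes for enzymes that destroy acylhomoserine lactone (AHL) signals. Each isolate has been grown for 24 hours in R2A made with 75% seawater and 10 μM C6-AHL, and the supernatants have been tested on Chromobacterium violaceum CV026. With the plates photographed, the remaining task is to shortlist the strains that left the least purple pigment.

Before ranking anything, repeat the AHL incubation with cells transferred to phosphate-buffered saline (PBS). Seawater R2A can abolish the halo without any bacteria, so the existing photographs could yield an essentially random shortlist.

Grow each strain in its usual medium until turbid. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, remove all the liquid, and wash once with PBS. Resuspend in 0.5 mL of PBS containing 10 μM C6-AHL. Shake at 30°C and 150 rpm for up to 24 hours, alongside cell-free PBS with and without AHL. Verify that the final pH is below 7.5, load equal supernatant volumes onto CV026 plates, and read after 24 hours at 30°C. Diminished halos count only if the incubated AHL control is clearly purple.

Give sequencing priority to strains whose activity disappears after 15 minutes at 100°C and whose AHL depletion is confirmed by mass spectrometry. The original photographs are usable only if sterile medium, incubated with AHL for the full period, still produces a strong halo.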